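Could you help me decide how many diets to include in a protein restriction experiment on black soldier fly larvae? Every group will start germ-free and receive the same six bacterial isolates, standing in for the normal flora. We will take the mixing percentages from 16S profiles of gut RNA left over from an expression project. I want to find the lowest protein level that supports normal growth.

Settle the inoculum before choosing diets. Taxa differ in rRNA per cell, so your percentages may overdose one strain. A skewed mixture can be worse for survival than remaining germ-free, and you might blame low protein.

Sequence DNA from replicate gut pools. Give each isolate a share of viable cells equal to its mean abundance divided by the sum for all six. Findings vary between labs, so first check survival and weight on your standard diet against natural-community and germ-free larvae. Start the protein series once the mixture performs like the natural flora.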